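A hasty reader, given randomly sampled moments from the brain's grid cells, might decide that they lack the doughnut-shaped activity pattern seen in simple simulations. Yet sampling the most active moments reverses the ranking, probably because those catch dependable oscillation peaks in real cells.

A microbiologist could likewise reject a soil strain for releasing almost no iron-scavenging compounds on succinate, although it releases plenty on glucose. Each has mistaken performance under one option for the limit of what a candidate can do.

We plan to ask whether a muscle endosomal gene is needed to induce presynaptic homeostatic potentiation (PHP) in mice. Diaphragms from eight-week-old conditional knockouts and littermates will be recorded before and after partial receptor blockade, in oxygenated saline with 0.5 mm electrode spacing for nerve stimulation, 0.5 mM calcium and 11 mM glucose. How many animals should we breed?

The count depends on how many conditions are needed, and this plan offers both genotypes just one. Bath calcium stands where the sampling rule and the carbon source stood. If the knockout expresses PHP only at higher levels, even a large cohort would wrongly suggest that it cannot induce it.

In fly larvae, a complete PHP deficit at 0.3–0.5 mM calcium can disappear at 1.5 mM, even when the knockdown is confined to muscle and baseline release is normal. The mechanism is unknown, so in mice treat this as a possibility to test.

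1. Pilot both genotypes at 0.5 and about 1.5 mM, using voltage clamp and constant magnesium, with contraction prevented.
2. Use the variation between animals to size groups for both concentrations.
3. Budget another group for blockade in low calcium and immediate recording in high.
4. If that group compensates fully, investigate expression before claiming an induction defect.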